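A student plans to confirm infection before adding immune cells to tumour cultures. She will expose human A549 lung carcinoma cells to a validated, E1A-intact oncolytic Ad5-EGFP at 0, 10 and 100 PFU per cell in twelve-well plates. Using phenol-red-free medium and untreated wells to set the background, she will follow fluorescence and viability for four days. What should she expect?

Background glow is the obvious concern, but the untreated wells account for it. A subtler matter is that an initial event is being inferred from its aftermath, which misleads if the intervening steps can fail. T cells, for example, may recognise and kill a tumour without multiplying, possibly for want of additional stimulation, and so escape a proliferation screen.

For this virus, the corresponding trouble requires cells in which infection stalls. Mouse tumour cells can stay dark and alive while expressing E1A, raising MHC I and CD80, and remaining treatable in vivo, which is why E1A should decide whether such lines are kept.

A549, however, is a human line that is fully permissive for Ad5. Entry leads on to late gene expression and cell death, so the customary signs are informative. She should expect green cells within one to two days, followed by rounding and falling viability, sooner at the higher dose. She can confirm infection from those readings and proceed as planned.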